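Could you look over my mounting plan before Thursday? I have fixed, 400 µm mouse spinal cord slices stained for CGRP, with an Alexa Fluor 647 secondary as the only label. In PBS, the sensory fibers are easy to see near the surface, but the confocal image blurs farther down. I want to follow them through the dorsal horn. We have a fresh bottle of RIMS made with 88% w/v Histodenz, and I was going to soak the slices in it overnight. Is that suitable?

Yes, go ahead with RIMS. I would hesitate if you had a faint stain carried by a xanthene dye, such as Alexa Fluor 488, fluorescein or rhodamine. Histodenz is iohexol, which dims those dyes more as its concentration rises, and such samples benefit from a medium that replaces much of it with other solutes. Your only label is Alexa Fluor 647, a cyanine dye, so that concern gives you no reason to change media. The blur at depth comes from scattering and refractive index mismatch, which RIMS is designed to reduce.

1. Wash the slices in PBS to remove unbound antibody.
2. Cover them generously with RIMS and rock them overnight in the dark. Check that they are evenly transparent.
3. Mount them in the same solution, with a spacer to prevent compression.
4. Choose an objective suited to an index near 1.46, and adjust its correction collar if it has one.
5. Confirm that fibers are distinct at your deepest plane, then collect the stacks, giving every slice the same soaking time.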